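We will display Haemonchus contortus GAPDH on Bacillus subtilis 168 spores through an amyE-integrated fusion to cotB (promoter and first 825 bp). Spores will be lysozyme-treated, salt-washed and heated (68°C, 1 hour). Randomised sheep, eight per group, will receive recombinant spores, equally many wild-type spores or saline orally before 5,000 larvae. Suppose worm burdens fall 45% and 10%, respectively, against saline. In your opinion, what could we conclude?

The obvious reading is that spore-displayed GAPDH gives partial protection, while the carrier alone does little. Vaccinated sheep carry 55% of the saline burden and wild-type recipients carry 90%, so adding the antigen lowers burdens by about 39% relative to the carrier.

That attribution could fail if the fusion altered the coat or germination enough to make the spores protective for reasons unrelated to GAPDH. However, integration at amyE leaves native cotB intact, and CotB is an outer coat protein with little role in assembling the coat or conferring resistance. Both preparations undergo lysozyme and heat treatment, which select against badly formed spores, and dosing equal numbers removes any difference in sporulation yield. A remaining defect would more plausibly weaken antigen delivery than improve protection. To explain this result, a subtle coat change would have to turn a 10% nonspecific effect into 45% against an abomasal worm, which is implausible. Wild-type spores are a suitable control.

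Worm counts vary considerably among sheep, so with eight per group the estimate needs a confidence interval from the direct comparison of the two spore groups, and the 10% fall may be noise. Provided that direct comparison is statistically supported, the straightforward reading holds: oral GAPDH-displaying spores partially protect sheep against this challenge, with most of the benefit attributable to the antigen.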